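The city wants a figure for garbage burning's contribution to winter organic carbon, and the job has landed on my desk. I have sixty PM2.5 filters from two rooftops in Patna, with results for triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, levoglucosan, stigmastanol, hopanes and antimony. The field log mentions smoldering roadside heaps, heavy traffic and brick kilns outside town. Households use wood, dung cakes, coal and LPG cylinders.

LPG is the entry I am most tempted to ignore, and I need to keep it. It has no unique tracer and may supply only a percent or two of organic carbon (OC), yet it can account for a substantial part of the PAHs. A chemical mass balance without it can hand those PAHs to garbage and coal, which need far more OC to deliver them. Garbage could end up about one and a half times as large, even with triphenylbenzene (TPB) fitted.

1. I will build the base model with gas included, borrowing a natural gas profile if needed. It solves C_i = Σ_j F_ij S_j for source OC, S, from marker-to-OC ratios, F. Other small sources earn a place through their marker shares, F_ij S_j/C_i.
2. My fitting species will include TPB, PAHs and odd and even n-alkanes. I will identify which actually determine garbage from the modified pseudo-inverse normalized matrix.
3. I will test whether kilns can be separated from biomass. If I have to exclude them, I will explain that their OC may sit in other categories or the remainder.
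4. With everything else frozen, I will take gas out and examine each source again. I expect similar R² and χ², and perhaps less unapportioned OC, neither of which justifies omitting a fuel people here burn. If TPB becomes overpredicted, garbage is probably covering for something.
5. I will try other garbage and biomass profiles one by one. A smoldering profile could nearly double garbage, and biomass can move severalfold. Stigmastanol will help me judge whether dung belongs.
6. I will look for a moderate association between TPB and antimony, then submit the base estimate with the sensitivity range.

These rough sizes have not been verified against known source contributions. Only my own reruns belong in the report.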